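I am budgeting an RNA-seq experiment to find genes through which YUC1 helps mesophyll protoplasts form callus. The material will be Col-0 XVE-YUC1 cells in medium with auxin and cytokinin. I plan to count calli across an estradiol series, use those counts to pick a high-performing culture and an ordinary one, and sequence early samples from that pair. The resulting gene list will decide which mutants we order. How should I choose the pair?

The choice that matters most is which culture I call ordinary. The line's vehicle wells are tempting, but uninduced XVE-YUC1 protoplasts already form callus more often than wild type. Expression changes behind that gain could be present on both sides of an induced-versus-vehicle contrast and drop off my list. At high estradiol, where the advantage disappears, I might end up ordering mutants for responses unrelated to better callus formation.

So the callus counts must include Col-0 first. I will give both genotypes no treatment, vehicle, and 0.1, 1 or 5 µM estradiol, with 0.1% DMSO in all treated wells. I will freeze early samples from parallel wells and score callus on day 14. Each sequencing pair will then be the line and wild type under the same treatment.

The uninduced gain is probably due to a little auxin from leaky expression, but an insertion effect could also shape my list. I will check transcript with transgene-specific primers and test leading candidates in an independent line. The budget will cover both genotypes with vehicle and at the dose where the line leads most.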